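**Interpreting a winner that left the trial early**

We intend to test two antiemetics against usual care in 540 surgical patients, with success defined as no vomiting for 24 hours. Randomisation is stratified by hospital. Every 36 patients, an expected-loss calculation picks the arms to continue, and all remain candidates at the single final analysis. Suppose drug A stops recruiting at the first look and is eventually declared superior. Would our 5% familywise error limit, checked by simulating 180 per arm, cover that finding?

**Best answer**

Notice that a candidate can leave testing because of its score and still win with that score. Small samples throw up extremes, which further sampling ordinarily dilutes. A procedure that moves on as soon as an answer seems clear removes that correction just where it may be most needed.

Expected loss sends patients wherever they might change the decision, so it can drop an arm for looking excellent. Drug A would be judged on about twelve patients, whereas your simulation always gave it 180. The likely error is towards false superiority, and you would be quoting a guarantee for a different design. A could be effective, but the stated limit wouldn't cover the finding.

A fixed total and a single unchanged final decision don't stop this kind of dropping from pushing familywise error over target. Frozen estimates are probably responsible, and only simulation will tell you how large the rise is in your design.

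Run null trials of 540 with the actual dropping rule, starting with a first stage of 36 and adding 36 at a time until error is 5% or less. You may need several batches. Check power under your alternative, and only then tune a stopping threshold, if you want one. Validate the finished design on 5,000 fresh trials, which gives a standard error of about 0.3 percentage points.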